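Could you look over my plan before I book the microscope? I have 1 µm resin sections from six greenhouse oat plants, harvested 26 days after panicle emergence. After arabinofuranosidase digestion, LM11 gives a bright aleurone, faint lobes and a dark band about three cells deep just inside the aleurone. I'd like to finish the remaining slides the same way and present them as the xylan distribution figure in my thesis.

Add an alkali treatment first, because that band can hold xylan that stays hidden after arabinose removal, probably by acetyl groups. Swell adjacent sections in 2 M urea for 30 minutes and rinse. Give one your enzyme, one buffer and one NaOH, starting at 0.1 M for 30–60 minutes at room temperature. These conditions need piloting, so find the mildest that give maximal labeling without lifting sections. Wash until neutral, block, apply LM11 and photograph everything at one exposure. Expect the band to light up after NaOH, and build your figure from those slides.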